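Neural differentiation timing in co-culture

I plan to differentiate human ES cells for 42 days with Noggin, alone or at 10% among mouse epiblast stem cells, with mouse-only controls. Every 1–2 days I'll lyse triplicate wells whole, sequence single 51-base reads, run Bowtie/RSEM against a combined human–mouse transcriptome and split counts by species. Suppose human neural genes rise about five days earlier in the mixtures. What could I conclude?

The first question is whether the early human signal could be mouse RNA. Mouse cells start ninefold more abundant and differentiate sooner, so misassigning 1% of a gene's mouse reads would add roughly 9% to its human count at equal expression per cell, and more while the human gene is still off. However, orthologous coding sequences differ at roughly 15% of positions, or about seven bases per read, and untranslated regions usually differ more. With both transcriptomes available, most reads map clearly, and RSEM apportions ambiguous ones using the informative ones. A few highly conserved genes could mislead, but a broad five-day shift is unlikely to arise this way. The mouse-only samples, run through the same pipeline and scaled to each mixture's mouse content, measure that leakage gene by gene.

A second consideration is that whole-well lysis averages over cells. Renormalizing within the human counts handles a changing species ratio, but not preferential survival or recruitment of human neural cells. Such enrichment would mainly raise the height of the curves. It would hardly move successive onsets, transient peaks and subsequent declines earlier together.

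Provided the shifted genes exceed their mouse-only background, the supported conclusion is that co-culture brings forward the human neural expression program by about five days under these conditions. A lead that widens across successive stages would indicate faster progression, whereas a constant lead would indicate earlier induction. The experiment would not identify the responsible signal or show that the cells mature functionally sooner.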